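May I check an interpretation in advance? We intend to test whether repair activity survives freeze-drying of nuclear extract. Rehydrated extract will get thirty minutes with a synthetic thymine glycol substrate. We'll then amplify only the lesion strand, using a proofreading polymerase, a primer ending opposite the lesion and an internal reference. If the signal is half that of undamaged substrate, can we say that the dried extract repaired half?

You would be measuring down from the top of a scale without knowing where its bottom is. When the starting material itself gives a signal, unchanged material gets credited as product, and a dead preparation can look lively.

With a proofreading enzyme, thymine glycol delays amplification by only about one cycle, possibly because the enzyme trims the primer's end. One cycle is a factor of two. Substrate that had never met your extract could thus give the very result you describe, and you might adopt a storage method that destroys all activity.

Replace the enzyme with non-proofreading Taq and lengthen the primer by one base, so that the A facing the lesion is second from the 3′ end. Ending one past the damage discriminates better than ending on it or before it. Expect roughly five to six cycles, but verify that on pure templates, trying positions −1 through +2, as the ranking may vary with sequence.

Include damaged substrate without extract, which should now read near 2–3%. Subtract that fraction from your sample's, and divide by one minus the background. If you still get a half, your conclusion has support.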